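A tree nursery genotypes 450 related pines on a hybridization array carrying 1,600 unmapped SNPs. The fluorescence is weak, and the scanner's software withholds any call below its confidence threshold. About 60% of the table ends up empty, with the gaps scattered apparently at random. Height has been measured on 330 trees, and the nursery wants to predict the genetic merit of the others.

Most people would mask some calls, find that imputation barely beats marker averages, and use the averages. Consider what that discards.

With centered genotypes z, the relationship between trees i and j is proportional to Σₖ zᵢₖzⱼₖ. Mean filling zeroes each term unless both calls exist. With independent 40% call rates, only 0.4² = 16% survive, against 81% at 90% call rates. Sparser data therefore leave more to restore, while offering fewer predictors for any single call.

Masked R² = 1 − Σ(true − imputed)²/Σ(true − mean)² scores one marker, whereas relationships sum over 1,600. Faint signals can plausibly accumulate despite a median R² near zero, although the mechanism is unsettled.

So estimate the absent terms from other markers, using all trees and no heights. Initialize with means, then refill each marker, fullest first, with unrounded predictions from a 100-tree random forest fitted to its observed calls. Cycle up to ten times, reverting one cycle and stopping if Σ(new − old)²/Σnew² increases.

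This argument promises no gain. Adopt whichever filling, forest or mean, better predicts held-out heights on identical, repeated folds.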